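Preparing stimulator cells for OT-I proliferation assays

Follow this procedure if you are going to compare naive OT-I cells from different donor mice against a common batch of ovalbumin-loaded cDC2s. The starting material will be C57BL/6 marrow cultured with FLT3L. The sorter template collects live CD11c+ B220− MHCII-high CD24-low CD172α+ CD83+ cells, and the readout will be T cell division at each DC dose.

CD115+ CX3CR1+ precursors, which take up antigen well but prime weakly, can enter a sort that collects the whole cDC2 gate or its CD83− portion. They lack CD83. This template collects only CD83+ cells, so it already excludes them and should be used unchanged.

1. Harvest on day 8–10, when the culture is ready for cDC2 sorting.
2. Pulse with 100 µg/mL ovalbumin for 30 minutes at 37°C to load the cells. Leave one portion unpulsed to measure background division.
3. Wash, so that free antigen is not carried forward.
4. Block Fc receptors for 20 minutes at 4°C to limit nonspecific binding, then stain with the template's panel for 30 minutes in the cold.
5. Sort the CD83+ population. These mature cDC2s prime CD8 cells much better than immature ones.
6. Titrate them against 25,000 labelled naive OT-I cells per well, using one DC batch so that all donors receive the same stimulus.
7. Read dye dilution after three to five days, and compare donors at matching DC doses.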